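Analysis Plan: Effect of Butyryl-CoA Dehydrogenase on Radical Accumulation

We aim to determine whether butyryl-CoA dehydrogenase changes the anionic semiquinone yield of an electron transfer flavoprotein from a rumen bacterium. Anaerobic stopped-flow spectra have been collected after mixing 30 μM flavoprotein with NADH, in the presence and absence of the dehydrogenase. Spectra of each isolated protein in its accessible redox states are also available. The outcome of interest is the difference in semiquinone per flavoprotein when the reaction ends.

**Primary outcome.** Yields will come from electron paramagnetic resonance (EPR) of matched frozen endpoints with and without dehydrogenase. Complex formation can reduce semiquinone absorbance even as yield rises, so fitting with isolated-protein spectra could give the difference the wrong sign.

**Calibration.** Double integrals will be compared with 5–80 μM semiquinone standards under identical, nonsaturating conditions, using an independent spin standard if conversion is incomplete. Resting-protein background and signals much narrower than 13–15 G will be excluded.

**Optical control.** Flavoprotein titrated anaerobically with dithionite to its 377 nm maximum will be mixed with dehydrogenase at reaction concentrations without additional reductant. A rapid fall below the dilution-corrected summed spectra will be attributed to binding only if spins are conserved and the dehydrogenase remains oxidized.

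**Interpretation.** Prior evidence covers just one protein pair, so we assume no direction for either effect. If the controls support it, we will report that binding helped mask radical accumulation. If spectra are additive across the relevant redox states, we will retain conventional fitting. No rates will be inferred from endpoints.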